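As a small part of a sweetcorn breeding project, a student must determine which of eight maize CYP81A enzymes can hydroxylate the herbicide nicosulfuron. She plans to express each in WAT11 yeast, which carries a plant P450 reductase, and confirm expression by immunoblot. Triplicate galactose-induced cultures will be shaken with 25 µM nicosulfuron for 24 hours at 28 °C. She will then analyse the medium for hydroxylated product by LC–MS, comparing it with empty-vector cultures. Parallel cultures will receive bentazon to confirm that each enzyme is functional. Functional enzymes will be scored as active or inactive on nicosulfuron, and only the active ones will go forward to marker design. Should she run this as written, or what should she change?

Feeding a compound to living yeast is a convenient P450 assay, and it suits small, moderately fat-soluble substrates. These cross the cell membrane, reach the enzyme on the endoplasmic reticulum, and leave again as products without greatly harming the cell. An empty chromatogram means an inactive enzyme only if all those steps are working.

Several parts of her plan are reassuring. WAT11 supplies a suitable reductase, the blot shows that protein is made, and empty-vector cultures account for yeast metabolism and chemical breakdown. Nicosulfuron targets acetolactate synthase, which yeast also has, but toxicity is a lesser worry in already grown cultures supplied with amino acids. Some hydrolysis over 24 hours is possible, though it is unlikely to remove all the substrate.

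Getting into the cell is more doubtful. Nicosulfuron is a polar molecule of about 410 daltons and is mostly charged above pH 5. Acidic medium may help it enter, but yeast also has efficient pumps that expel foreign compounds. With only 25 µM outside, the enzyme may see very little, and any still more polar product must then get out to be measured.

Now consider whether bentazon covers that gap. It is a much smaller molecule with different permeability, so its conversion shows that the enzyme works without showing that nicosulfuron reached it. A true nicosulfuron hydroxylase could pass both the blot and the bentazon check, be confidently labelled inactive, and be dropped from the breeding work. Microsomes, the membrane fraction of broken cells, expose the enzyme directly to its substrate, and preparing them from eight strains plus the control is a modest job.

She should change the assay to microsomes from the same induced strains, incubated with nicosulfuron and NADPH, and score activity from those reactions by LC–MS. Keep the empty-vector and bentazon controls, now run on the microsomes. Poor uptake by intact yeast is not certain, but it is likely enough that whole-cell negatives should not decide which genes are discarded.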